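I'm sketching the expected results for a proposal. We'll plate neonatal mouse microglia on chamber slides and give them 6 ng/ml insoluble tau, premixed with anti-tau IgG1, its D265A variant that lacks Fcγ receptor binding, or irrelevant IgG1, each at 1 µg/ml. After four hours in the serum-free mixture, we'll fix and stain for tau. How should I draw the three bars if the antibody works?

Your bars will show what cells hold at one instant, while your claim concerns how much they process. Those can diverge whenever more material escapes the stain in one group, whether hidden or removed. Among abdominal macrophages, for example, cells showing less fat transporter on their surface take up more fat, possibly because they keep some transporter inside until warmed.

Your tau goes out of view by being degraded. Fcγ receptor engagement probably accelerates that, while D265A complexes still get in and persist. Reading height as uptake would make the disabled antibody your winner.

Draw irrelevant IgG1 at 1, the intact antibody at about 0.3–0.7, and D265A near 2. Those sizes are particular to this culture system and rest on few antibodies. Label the axis as tau spot area per viable cell relative to isotype, and define success as lowering across three preparations. Detect with a non-mouse antibody against a distant epitope, and keep the D265A arm, since a rebound with the same binding site would argue that the low bar isn't just masked tau.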